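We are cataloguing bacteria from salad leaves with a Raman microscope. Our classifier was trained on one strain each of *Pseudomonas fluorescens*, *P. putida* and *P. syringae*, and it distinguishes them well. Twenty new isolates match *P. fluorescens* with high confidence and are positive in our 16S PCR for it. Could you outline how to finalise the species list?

List them as "*Pseudomonas* sp." for now. *P. fluorescens* has many close relatives that your classifier has never seen. These can share its spectral features and primer sites, passing both tests while more distant species are rejected. Place your isolates on a housekeeping gene tree with the nearest type strains, and name only those within a species cluster. Decide unclear cases by average nucleotide identity, using 95–96%. Findings elsewhere are limited and mixed, so check whether your setup is affected by challenging it with confirmed sister species.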